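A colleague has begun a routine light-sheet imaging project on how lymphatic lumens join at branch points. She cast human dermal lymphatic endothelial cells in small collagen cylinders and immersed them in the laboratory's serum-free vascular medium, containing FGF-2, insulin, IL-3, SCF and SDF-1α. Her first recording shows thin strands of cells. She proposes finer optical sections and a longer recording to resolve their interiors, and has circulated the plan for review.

The medium needs attention before the microscope does. Those strands are probably cords with little interior to resolve. Although her factors support blood vessel cells, dermal lymphatic cells seldom open lumens in them, and waiting longer is likely to show the cords separating.

She should cast fresh cylinders and, straight after the 30-minute polymerization, supply the same factors together with forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). The first two increase cyclic AMP, while the others inhibit p38 and HDAC6, respectively. The purpose is to restrain regression while tubes are forming, so any medium bathing the gels during imaging needs the drugs too. She should exchange the complete mixture at 48 hours.

Branches with open centers are expected between 48 and 72 hours, with no VEGF-C or phorbol ester required. Recording from seeding, beside a cylinder in her original medium, will let her check this largely qualitative expectation. She should finish at 72 hours, because later stability is unknown, and state that the joining events occurred under drug treatment.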